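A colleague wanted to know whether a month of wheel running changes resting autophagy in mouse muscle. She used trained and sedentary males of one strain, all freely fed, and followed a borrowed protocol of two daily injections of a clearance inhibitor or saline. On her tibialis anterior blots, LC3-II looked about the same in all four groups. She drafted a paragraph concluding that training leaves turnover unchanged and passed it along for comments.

An LC3-II band reflects the balance between autophagosome formation and removal, and flux is inferred from its growth when removal is blocked. Here it did not grow even in sedentary controls, so a training effect could have gone unseen. The paragraph should say that basal flux is unresolved.

Before repeating the work, she should test fed, sedentary wild types with vehicle or 0.4 mg/kg colchicine, given intraperitoneally at 0 and 24 hours, and collect muscle at 48 hours. This regimen generally elevates LC3-II without food withdrawal, though not in every laboratory, which makes the local check essential.

A clear rise would justify keeping everyone fed. Otherwise, or if she wants induced flux, she should add matching groups fasted during treatment. These need explicit approval, free water, close observation and the shortest fast that yields accumulation, since 48 hours can cost roughly 20% of body weight. A larger dose is unsafe, as 0.6 mg/kg can be lethal.

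She should then subtract vehicle means from colchicine means and test the training-by-colchicine interaction within each diet. Fasted results will describe induced flux only.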